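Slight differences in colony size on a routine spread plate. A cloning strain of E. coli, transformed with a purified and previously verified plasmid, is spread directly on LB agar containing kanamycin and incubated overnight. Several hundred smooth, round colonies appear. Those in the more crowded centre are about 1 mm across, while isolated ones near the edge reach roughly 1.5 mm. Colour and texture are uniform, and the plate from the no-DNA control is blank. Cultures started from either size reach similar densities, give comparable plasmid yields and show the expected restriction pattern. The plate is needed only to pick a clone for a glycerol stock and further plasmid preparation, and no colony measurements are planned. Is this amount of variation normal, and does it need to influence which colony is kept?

Yes, this is normal, and size need not influence your choice. Crowded colonies compete for nutrients, while isolated ones have more agar to draw on and grow larger. Your blank control, comparable yields and correct digests give no reason to suspect anything else.

- Pick a well-isolated colony, simply because it is easiest to lift without touching a neighbour.
- Grow it overnight in LB with kanamycin, usually 50 µg/mL.
- Mix 500 µL of culture with 500 µL of sterile 50% glycerol and store it at −80 °C.
- Prepare plasmid from the remaining culture, so that the stock and DNA come from the same clone.

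If one of the cultures you already checked is still fresh, just freeze that.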